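When a test depends on two things and only one is of interest, failure of the other looks like inactivity.

Enzymes that attach biotin to neighbouring proteins are commonly checked by looking for biotin on the enzyme itself. That needs both catalysis and a suitable attachment site. Free AirID gives no band, possibly because it lacks such sites, yet it labels a supplied substrate. Observing a different consequence rescues the false negative.

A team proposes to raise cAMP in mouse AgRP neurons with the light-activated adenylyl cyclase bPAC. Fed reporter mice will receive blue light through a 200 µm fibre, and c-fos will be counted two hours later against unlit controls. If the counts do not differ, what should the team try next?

This test also needs two things, an active enzyme and a cell that converts its output into the marker, and a blank cannot say which is missing. The cyclase matches AirID, and c-fos matches the self-label. Turning up the light could heat the tissue to fix a fault that doesn't exist.

Gs-DREADDs, which also act through cAMP, can phosphorylate CREB in these neurons without detectably inducing c-fos. Why is unknown, and the cyclase may or may not do the same. Keep the light unchanged and pilot phosphorylated CREB beside c-fos, both soon after illumination and at two hours. Include illuminated reporter-only mice, and a staining control fasted for 20 hours. If phosphorylated CREB rises specifically in illuminated cyclase-expressing cells, validate and power the experiment on that difference.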